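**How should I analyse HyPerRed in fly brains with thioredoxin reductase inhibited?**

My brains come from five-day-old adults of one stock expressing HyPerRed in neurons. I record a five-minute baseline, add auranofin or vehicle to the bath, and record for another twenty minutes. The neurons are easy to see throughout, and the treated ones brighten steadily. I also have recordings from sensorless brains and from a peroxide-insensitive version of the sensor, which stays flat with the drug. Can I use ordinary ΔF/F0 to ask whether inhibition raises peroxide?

Yes, ordinary ΔF/F0 suits this experiment.

Impairing antioxidant metabolism can complicate sensor imaging when it lasts for days or weeks. The sensor may then go dark in the affected animals, and late comparisons need an independent damage marker. Your inhibition lasts twenty minutes and begins after the baseline is recorded. Both groups arrive at the microscope with the same history, so that problem does not apply.

1. Correct each movie for movement, and draw a region around the same neuronal structure in every brain. Choose it from the baseline frames so that the response does not influence your selection.

2. Subtract background, using the corresponding region of the sensorless brains recorded at the same settings.

3. Average the corrected fluorescence over the five baseline minutes to obtain F0 for each brain.

4. Calculate ΔF/F0 = (F − F0)/F0 for every frame. This accounts for differences in how much sensor each brain expresses.

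5. Reduce each trace to one number, such as its mean over the final five minutes. Use the same window for all brains, without adjusting it to favour a difference.

6. Compare auranofin with vehicle, treating each brain as one replicate. Welch's t-test is reasonable if the values are roughly normal. The vehicle group accounts for bleaching, solvent effects and time in the bath.

7. Plot the individual values and report the difference with a confidence interval. Show the peroxide-insensitive traces alongside them. HyPerRed also responds to pH, and your flat control argues against that explanation.

If the treated brains rise more than the vehicle brains, you can conclude that acute auranofin treatment raises neuronal peroxide. Describe the result as a relative change, since ΔF/F0 does not supply an absolute concentration.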